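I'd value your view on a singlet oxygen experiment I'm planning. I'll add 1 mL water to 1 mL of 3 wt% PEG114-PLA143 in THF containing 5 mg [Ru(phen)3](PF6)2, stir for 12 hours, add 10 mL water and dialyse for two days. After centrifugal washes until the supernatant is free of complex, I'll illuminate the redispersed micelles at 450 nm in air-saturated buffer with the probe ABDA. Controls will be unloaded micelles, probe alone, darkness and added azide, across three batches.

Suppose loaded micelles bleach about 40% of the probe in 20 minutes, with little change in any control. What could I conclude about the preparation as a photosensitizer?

You could conclude that the washed, loaded micelles work as a photosensitizer, generating singlet oxygen under 450 nm light in aerated buffer, and that some of it reaches a water-soluble target.

The chemistry fits, since the ruthenium complex absorbs strongly near 450 nm and its long-lived triplet transfers energy to oxygen. Singlet oxygen then converts ABDA to an endoperoxide, removing its anthracene absorbance. Going through the controls, probe alone excludes direct photobleaching, unloaded micelles exclude the polymer, and darkness excludes simple adsorption or a dark reaction. Suppression by azide points to singlet oxygen as the species responsible. And because you wash until the supernatant is free of complex, the activity comes from ruthenium that was carried with the particles.

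I do wonder what repeated pelleting does to those particles, as you could lose some or leave others aggregated. But could that create a false positive? Lost material means less sensitizer, and complex released by rupture during the washes leaves with the supernatant. Aggregation would, if anything, hinder light and oxygen access. These would tend to reduce the bleaching, and none supplies another route to a light-dependent, azide-sensitive reaction. They would matter if you were calculating activity from the 5 mg you started with or attributing it to a particular particle size. Your claim concerns the final redispersed preparation, which is exactly what you are illuminating, so it stands.

I'd report that the preparation photosensitizes singlet oxygen formation across three batches, consuming about 40% of the ABDA in 20 minutes. Give the irradiance and the sample and probe concentrations alongside that figure, because it describes performance under your conditions and isn't a quantum yield.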